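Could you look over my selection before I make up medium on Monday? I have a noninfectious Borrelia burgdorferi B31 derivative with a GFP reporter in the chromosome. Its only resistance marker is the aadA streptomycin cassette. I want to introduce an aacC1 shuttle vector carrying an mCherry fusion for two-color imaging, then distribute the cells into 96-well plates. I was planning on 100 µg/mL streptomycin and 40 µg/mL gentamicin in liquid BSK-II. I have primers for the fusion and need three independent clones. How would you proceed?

The usual approach is to combine the two standard doses, and its weakness is that a resident marker sometimes protects against the incoming drug. In B. burgdorferi, this happens with the PflgB-aphI kanamycin cassette. It can raise the minimum inhibitory concentration of gentamicin about fourfold, letting untransformed cells grow at 40 µg/mL. A parent with that cassette needs at least 80 µg/mL, confirmed by titration beforehand.

Your parent carries only aadA, which gives no major protection against gentamicin. Your planned doses are appropriate, so go ahead as usual.

1. Grow the parent with 100 µg/mL streptomycin and prepare competent cells by your normal procedure.
2. Transform one aliquot with the shuttle vector. Handle a second identically without DNA, so you can see whether anything survives selection on its own.
3. Let both recover for your customary period before adding gentamicin.
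4. Dilute both to the same density in BSK-II containing 100 µg/mL streptomycin and 40 µg/mL gentamicin. Distribute them into plates, including dilutions at which only a small fraction of wells should grow, since those wells are the likeliest to be clonal.
5. Incubate at 34°C in 5% CO2, keeping the no-DNA plate for the entire selection.
6. Watch for wells changing from red to orange or yellow, and confirm motile spirochetes by dark-field microscopy. The control should stay red and contain no motile cells. If it grows, check the drug stock and the strain's identity before picking anything.
7. Passage several candidates in both drugs and confirm the fusion by PCR, using the parent as a negative control.
8. Check both fluorescent signals and freeze the confirmed clones. To be sure that your three are independent, take them from separate transformations.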